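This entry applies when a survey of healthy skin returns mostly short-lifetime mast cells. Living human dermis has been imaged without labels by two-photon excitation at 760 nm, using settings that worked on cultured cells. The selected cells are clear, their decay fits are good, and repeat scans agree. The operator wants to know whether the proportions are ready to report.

Check for missed long-lifetime cells first. Although brighter in unsensitized cultures, they give only about 40% of the short-lifetime signal in living dermis, so identical repeat scans can overlook them every time. Look for faint, round, granular cells in gaps in the collagen image and record their binned counts. At unchanged, safe power, use new exposure = old exposure × required counts / recorded counts. Expect almost triple the time that bright cells need. Lower the detection threshold and recount. If the long-lifetime percentage climbs, the original settings were excluding cells.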